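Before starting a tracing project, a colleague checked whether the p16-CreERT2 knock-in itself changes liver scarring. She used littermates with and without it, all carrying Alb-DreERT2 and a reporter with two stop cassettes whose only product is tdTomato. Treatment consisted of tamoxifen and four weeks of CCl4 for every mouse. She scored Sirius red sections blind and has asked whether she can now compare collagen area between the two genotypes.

Her comparison is sound. Similar crosses need extra care when a broad driver leaves an entire lineage one stop away from expressing diphtheria toxin receptor. Weeks of toxin could then turn slight leak into fibrosis, so controls must share that driver, the receptor allele and the dosing. Here the allele encodes only tdTomato, and no diphtheria toxin was given. Read-through could at most add faint fluorescence, which would not affect Sirius red staining. She should compare the genotypes as planned, using one value per mouse, and report the difference with its confidence interval.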